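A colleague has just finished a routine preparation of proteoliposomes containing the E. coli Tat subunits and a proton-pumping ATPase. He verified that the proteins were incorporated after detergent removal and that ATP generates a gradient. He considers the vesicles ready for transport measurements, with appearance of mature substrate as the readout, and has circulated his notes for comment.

Fuse in liposomes carrying purified MPIase and diacylglycerol before assaying anything, aiming for about 5% of each against final phospholipid. One part donor at 25% each to four parts proteoliposomes will do, frozen, thawed and sonicated three times. His checks cannot reveal a shortage of this glycolipid, which appears to bring precursors to the translocase, and without it even energized vesicles are practically inactive. He should then measure protease protection, counting unprocessed substrate, since transport need not bring cleavage. Independent confirmation is lacking, so he should keep a diacylglycerol-only control.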